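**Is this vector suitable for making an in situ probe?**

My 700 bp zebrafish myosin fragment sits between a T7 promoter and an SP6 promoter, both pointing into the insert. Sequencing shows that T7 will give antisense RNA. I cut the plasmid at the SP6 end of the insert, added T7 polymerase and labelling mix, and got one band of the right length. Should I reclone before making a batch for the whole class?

**Best answer**

Keep the vector. Inward-facing promoters cost yield when both fire on the same DNA in vitro, as in one-tube dsRNA synthesis from two T7 promoters. The likely reason is that opposing polymerases get in each other's way.

You add only T7 polymerase, which does not recognize the SP6 promoter, so transcription runs in one direction. Outward-facing promoters with a duplicated insert would solve nothing here. Linearize completely, scale up the same reaction, remove the DNA with DNase, purify the probe and check it on a gel.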